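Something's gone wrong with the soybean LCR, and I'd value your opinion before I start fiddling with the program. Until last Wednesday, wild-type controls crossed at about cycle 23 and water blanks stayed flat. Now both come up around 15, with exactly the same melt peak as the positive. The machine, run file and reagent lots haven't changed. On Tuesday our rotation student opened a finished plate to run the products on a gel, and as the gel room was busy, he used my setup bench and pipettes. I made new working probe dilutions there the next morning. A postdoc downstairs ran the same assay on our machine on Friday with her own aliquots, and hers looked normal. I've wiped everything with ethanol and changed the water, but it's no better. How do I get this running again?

This is almost certainly carryover of ligation product from the opened plate, and your Wednesday probe dilutions are the prime suspect. Blanks and wild types crossing together with the positive's melt peak point to product in the mix, and the postdoc's run clears the machine. Leave the program alone.

Discard those dilutions and anything else opened on that bench since Tuesday, including tips and tubes. The pipettes and bench are the next likeliest sources, since ethanol doesn't destroy DNA. Treat surfaces and racks with fresh 10% household bleach for 10 to 15 minutes, then rinse with water. Dismantle and decontaminate the pipette shafts as the manufacturer allows, and change your lab coat.

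Meanwhile, set up elsewhere with clean pipettes, filter tips and untouched reagents, borrowing the postdoc's if possible. Run several blanks, wild type and a positive. Alongside, test blanks with one change each: fresh dilutions from your probe stocks, your ligase and buffer, or water handled with your cleaned pipettes. Whichever comes up identifies a source. If it's the stocks, which you probably opened on Wednesday, reorder them. If only wild type stays early, replace that DNA.

Resume when blanks are flat and wild type is back near 23, and repeat everything run since Wednesday. From now on, keep single-use probe aliquots and open finished plates only in the gel room.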